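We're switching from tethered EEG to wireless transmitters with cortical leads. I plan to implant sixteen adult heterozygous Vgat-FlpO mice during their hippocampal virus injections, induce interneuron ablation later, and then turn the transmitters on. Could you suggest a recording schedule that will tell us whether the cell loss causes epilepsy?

Turn them on before ablation. In an affected colony, about half of operated carriers seize with their interneurons intact, and a late start would credit those seizures to cell loss. After two weeks of recovery, collect seven days of continuous video-EEG. Include identically operated carrier littermates that stay unablated, and follow everyone through treatment plus four weeks. This schedule exposes existing epilepsy, though nobody has ranked it against others. If any baseline contains seizures, compare the groups' changes from baseline and claim no more than worsening.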